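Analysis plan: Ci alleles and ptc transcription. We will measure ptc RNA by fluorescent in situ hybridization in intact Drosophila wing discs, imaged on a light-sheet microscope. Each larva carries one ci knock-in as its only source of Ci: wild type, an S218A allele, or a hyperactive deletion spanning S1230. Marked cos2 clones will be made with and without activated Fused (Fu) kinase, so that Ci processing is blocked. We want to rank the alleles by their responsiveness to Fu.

Measure each allele's Fu response both with and without Cos2, and predict its direction from the sites the allele has lost. Without Cos2, Fu should strongly stimulate wild-type Ci, but lower the activity of variants missing a site cluster or leave it unchanged. This includes the hyperactive deletion, however well it responds when Cos2 is present. Cos2 probably helps Fu work through an incomplete set of sites, so cos2 clones alone could misrank the alleles.

We will therefore compare smo clones and smo cos2 clones, each with and without Fu, at matched ci dose. Activity is clone signal divided by the anterior-posterior border signal of wild-type discs from the same experiment. The Fu effect is activity with Fu minus activity without it, tested two-sided. Wild-type Ci must rise without Cos2 to show that the kinase works.

Full-length Ci staining will check abundance, and anterior Engrailed will reveal activation beyond ptc saturation. No allele will be called unresponsive until its border is compared with and without Fu kinase activity. Evidence for the inhibition is limited to membrane-tethered Fu and ptc-lacZ, so these paired backgrounds also check it for our readout.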